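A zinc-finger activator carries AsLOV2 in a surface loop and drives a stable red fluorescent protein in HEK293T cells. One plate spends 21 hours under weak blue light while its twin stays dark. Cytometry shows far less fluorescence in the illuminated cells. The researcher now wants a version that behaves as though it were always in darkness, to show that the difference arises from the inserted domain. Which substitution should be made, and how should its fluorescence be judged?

Make Q513L, in full-length phototropin numbering, and test it under the full 21-hour exposure. The reason follows from how the signal arises.

Light excites the flavin, which forms an adduct with Cys450. Gln513 relays the flavin change to the Jα helix, and the activator's activity changes. For a stable reporter, fluorescence is approximately F = B + k × a × T, where B is autofluorescence, k is a scale factor, a is the average transcription rate and T is time.

Subtracting B and dividing cancels k and T:

R = (F_dark − B)/(F_light − B) = a_dark/a_light.

A control therefore gives R = 1 only if light leaves transcription unchanged on average over the whole exposure. Preventing the adduct does not guarantee this. Cysteine-free domains may still signal through flavin photoreduction, and hours of light would give that route time to act. C450V can keep a response of tenfold or more, and C450A blocks the same step. I532E/A536E only partly mimics the lit state and can respond just as strongly. Q513L disrupts the relay downstream of either flavin change.

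The procedure follows from this model.

1. Run Q513L, the parent and the activator lacking AsLOV2 in light and darkness at the real intensity and duration. Keep the full wild-type detection range for any conventional mutants you include.
2. Measure B in plain cells and calculate R. Leaving B in pulls ratios toward one.
3. Require R near one and absolute output resembling the parent's in darkness. Ratios discard absolute activity, so a dead protein can also look locked.
4. If a mutant responds but the activator lacking AsLOV2 does not, suspect residual switching rather than phototoxicity.

The photoreduction explanation is unproven, the evidence is narrow, and other labs' results are mixed. Verify Q513L with the cellular readout in every new fusion.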